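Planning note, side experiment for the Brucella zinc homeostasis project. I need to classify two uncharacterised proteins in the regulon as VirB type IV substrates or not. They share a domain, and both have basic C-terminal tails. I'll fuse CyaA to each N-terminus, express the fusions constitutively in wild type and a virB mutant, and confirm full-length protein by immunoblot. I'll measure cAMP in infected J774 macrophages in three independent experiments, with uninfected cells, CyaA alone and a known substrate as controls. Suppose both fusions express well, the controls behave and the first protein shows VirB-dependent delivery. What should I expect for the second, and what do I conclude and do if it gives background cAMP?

The first result makes the second protein a better candidate, but only modestly. A shared domain usually indicates a shared activity or binding partner and need not contain the export signal. Basic tails are also common in proteins that are never secreted.

Several explanations for background cAMP can be set aside. Full-length protein on the blot argues against failed expression, and constitutive expression removes dependence on zinc regulation. The known substrate and the first protein show that infection, VirB and cAMP detection all work. The reduced intracellular survival of the virB mutant can complicate a positive result, but cannot explain a negative one in wild type.

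The remaining issue is the position of the reporter. Placing CyaA at the N-terminus follows from systems such as Agrobacterium VirB and Legionella Dot/Icm, where the signal typically lies at the C-terminus and the other end can be covered harmlessly. For a negative to be informative, the second protein must work the same way. Brucella substrates are not uniform in this respect. Some depend on their C-terminus, while others, from recollection, need N-terminal sequences or carry predicted signal peptides. An enzyme of about 400 residues placed in front of such a sequence could block delivery while leaving a perfectly good band on the blot. The first protein's success shows only that it tolerates this arrangement, and none of the controls tests whether the second does.

Delivery of the second protein is therefore plausible but cannot be counted on, and background cAMP would mean only that this fusion was not detectably translocated. Calling it a non-substrate would carry a real risk of a false negative. It should remain unclassified until retested with CyaA at its C-terminus, in both strains with the same controls. VirB-dependent delivery in that orientation would support classifying it as a substrate, whereas background with both well-expressed fusions would justify reporting it as a probable non-substrate under these conditions.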